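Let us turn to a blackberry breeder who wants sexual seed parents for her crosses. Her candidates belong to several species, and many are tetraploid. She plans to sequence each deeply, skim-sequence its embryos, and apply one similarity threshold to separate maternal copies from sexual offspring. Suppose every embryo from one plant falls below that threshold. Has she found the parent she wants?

A quick yes would treat every mismatch as inherited, when some mismatches are errors in reading the genotype. She could end up making crosses on a plant that mostly copies itself.

We know that certain tetraploid apples, sequenced shallowly, disagree with their own deep sequence enough to fail a threshold borrowed from relatives. Other tetraploids prepared with the same kit are fine, and the mechanism is unknown. For blackberry this is only a risk, and we can't assume its size.

So she should put each mother through the same test as the embryos. She extracts the plant's DNA twice, prepares both samples with the family, sequences them equally shallowly, and scores them against the deep library. Then she compares those scores across mothers, including a well-behaved one of the same ploidy.

If this plant scores like the others, the threshold stands. If both samples remain low after checks of identity, mapping and calling, the plant needs its own baseline. Even that may sort embryos wrongly, so she should genotype some deeply before choosing this parent.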